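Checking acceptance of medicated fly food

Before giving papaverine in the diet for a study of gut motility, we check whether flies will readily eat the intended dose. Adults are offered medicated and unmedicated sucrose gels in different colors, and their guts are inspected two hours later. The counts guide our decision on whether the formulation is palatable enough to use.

1. Always color the medicated gel with sulforhodamine B (0.5 mg/mL) and the unmedicated gel with indigo carmine (0.25 mg/mL). Alternate positions only. Papaverine gradually makes indigo carmine less visible, so the customary dye swap can conceal medicated meals, making an acceptable dose seem rejected and fed flies seem unfed.

2. Offer drug-free gel in both colors on extra plates, because fixed colors leave any dye bias in the result.

3. Inspect each dye with and without the highest dose, when fresh and after storage plus feeding time. The fading has not been quantified, so check your own formulation.

4. Dissect flies given each colored gel alone to verify detection. Consult step 3 if guts are pale, as poor intake looks similar.

5. Score acceptance as (red − blue)/(red + blue + purple), where values below zero mean avoidance. Record the colored fraction separately, and exclude plates below 50% because too few flies fed.

6. Repeat any earlier test that used only blue medicated gel, since hidden meals cannot be recovered from the counts.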